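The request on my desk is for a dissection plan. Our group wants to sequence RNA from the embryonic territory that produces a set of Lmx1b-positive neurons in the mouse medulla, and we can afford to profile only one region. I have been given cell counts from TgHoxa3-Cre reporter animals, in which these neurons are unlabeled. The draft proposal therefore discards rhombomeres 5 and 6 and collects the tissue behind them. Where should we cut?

The cut depends on the fate map, and this map leaves a candidate region untested. Although TgHoxa3-Cre is called an r5/r6 line, it does not recombine caudal r6. If our neurons start there, we would throw away their progenitors and still get perfectly respectable sequencing data from the wrong tissue. Good recombination in r5 would give us no warning.

So I will hold the dissection until we have traced the neurons with MafB-Cre, which covers r6 to its end. I will request three separate matings to a single nuclear reporter strain, using MafB-Cre, TgHoxa3-Cre and the r3/r5 driver Egr2-Cre.

First I need the domains in stage-matched embryos at specification, probably near E11.5. Taking the posterior limit of the Egr2-Cre r5 stripe as zero, I will measure how far back each other label runs. Merely seeing signal alongside the otic vesicle is too crude. These limits have little independent confirmation and may depend on strain and reporter, so our own measurements must guide the knife.

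Next, in animals old enough to identify the group, I will compute double-positive cells divided by all its Lmx1b-positive cells, keeping each animal and driver separate.

Those fractions decide the tissue. If all three lines label the group, we collect r5. If only Egr2-Cre fails, we collect rostral r6. If MafB-Cre alone succeeds, caudal r6 is the likely source and must be kept. Only a negative with verified MafB-Cre coverage justifies discarding both segments, and even that would not prove the source lies behind them. Partial labeling would leave me to distinguish several sources from mosaic recombination.

Before committing the budget, I will test whether the neurons switch on Cre after differentiating, because MafB is active in certain mature neurons and in microglia. If feasible, we will also remove a gene the group depends on with each driver and see whether its loss follows the labeling.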